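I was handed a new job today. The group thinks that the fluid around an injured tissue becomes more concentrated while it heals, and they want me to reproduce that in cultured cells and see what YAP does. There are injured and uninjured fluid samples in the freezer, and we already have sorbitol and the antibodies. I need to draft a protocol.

My dose could decide the sign. The usual 0.2 M or more raises YAP phosphorylation, yet 0.1 M for 20 minutes lowers it and induces target genes, needing OXSR1 but apparently not NLK. So I can't extrapolate downward from a strong shock. I'll measure both fluids and add 1 mM sorbitol per mOsm/kg of difference. For mouse colon after DSS, that comes to just 0.1 M. Other labs' results are mixed, so I'll also look for the crossover myself, using 0, 0.05, 0.1, 0.2 and 0.4 M.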